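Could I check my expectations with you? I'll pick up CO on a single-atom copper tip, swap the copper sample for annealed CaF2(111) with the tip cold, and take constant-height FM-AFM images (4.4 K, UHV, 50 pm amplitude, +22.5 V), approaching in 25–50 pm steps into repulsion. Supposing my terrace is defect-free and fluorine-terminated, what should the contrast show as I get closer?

Let's sketch the surface: fluoride on top, calcium roughly 80 pm lower, and another fluoride layer below that, giving three sites in a 386 pm lattice. Our CO points oxygen-down and presents a slightly negative apex to this rapidly decaying ionic field.

Could the exchange or scanning change that probe? We keep it cold, so thermal desorption is unlikely, and gentle repulsion normally bends CO reversibly. Losing it or rearranging the copper would usually produce an abrupt jump and persistently altered contrast. Retracting and repeating a distant image will distinguish that from a smooth distance dependence.

What else do our preparation and bias do? Annealing can leave defects and charge, but we have stipulated a clean terrace, and distant charges mainly add a smooth background. The 22.5 V drops largely across the thick insulator, so we shouldn't picture it concentrated across the CO. Assuming it roughly compensates the long-range electrostatic force, it should leave the site ordering intact. Our 50 pm amplitude averages over height but preserves short-range contrast.

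With less negative frequency shift drawn bright, we should first see electrostatic contrast: top fluorides bright, calcium darkest, and the lower fluoride sites intermediate. That pattern strengthens as we approach, and Pauli repulsion then builds over the top fluorides. Closer still, the CO deflects sideways, giving sharpened features, ridges between neighboring fluorides and probably local contrast inversion. We should read those as reversible probe bending, without assigning them to bonds or a changed tip.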